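Anyone screening killer yeasts might assume that a strain is unresponsive if it shows no clearing, no death stain and no drop in colonies. Yet it may respond by growing elongated cells, which none of those measures of growth and survival records.

Fly geneticists meet the reverse error. RNA interference and somatic CRISPR can both sicken flies although inherited loss of the gene is harmless, possibly because different artifacts produce similar illness. In each case, tests agree while sharing a limitation in what they can distinguish.

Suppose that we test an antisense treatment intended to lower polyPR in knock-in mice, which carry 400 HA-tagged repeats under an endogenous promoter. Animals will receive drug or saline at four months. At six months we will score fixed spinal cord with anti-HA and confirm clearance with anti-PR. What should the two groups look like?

As with the yeast scores, both readouts can be negative for one reason, since each needs sufficient accessible epitope. As with the sick flies, the outcome need not reflect the intended intervention. Expect even saline controls to resemble wild type, so blank treated sections could be mistaken for clearance, or equal scores for drug failure.

Long polyPR can elude both antibodies although identically tagged polyGR and short, overexpressed polyPR stain. The reason is unresolved, so measure expression outside the sections.

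1. Reserve unfixed cord from both groups and from wild type.
2. Run quantitative RT-PCR with primers across an upstream exon junction and in the tag.
3. Homogenize tissue in RIPA with 2% SDS, sonicate, and spin at 13,000g for 20 minutes at room temperature.
4. Run a polyPR sandwich immunoassay on the supernatant. Confirm that saline controls exceed wild-type background, and then judge the treatment by the fall in that signal.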